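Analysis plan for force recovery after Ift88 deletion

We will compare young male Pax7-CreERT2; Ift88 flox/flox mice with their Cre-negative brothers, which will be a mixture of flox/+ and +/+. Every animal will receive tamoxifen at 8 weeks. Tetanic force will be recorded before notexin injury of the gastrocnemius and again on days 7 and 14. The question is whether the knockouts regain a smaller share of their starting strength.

The flox/+ and +/+ brothers will form a single control group. Combining these genotypes would be a mistake if the flox/+ animals carried Pax7-CreERT2. Tamoxifen would then remove one Ift88 copy from their muscle stem cells, which in young males leaves ciliation and early force recovery partway between wild type and knockout. Such controls would narrow the measured difference.

Our controls have no Cre. Their floxed allele stays intact after tamoxifen, so both genotypes have two functional copies and there is no partial-loss group to set apart.

For each mouse, recovery will be calculated as 100 times the post-injury tetanic force divided by its own pre-injury force. The operator will be blind to genotype. Deletion will be verified on uninjured myofibers stained for PAX7 and detyrosinated tubulin, with one ciliation value per animal.

At each time point, we will report the difference in mean recovery, with its confidence interval, between the knockouts and all Cre-negative brothers taken together.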